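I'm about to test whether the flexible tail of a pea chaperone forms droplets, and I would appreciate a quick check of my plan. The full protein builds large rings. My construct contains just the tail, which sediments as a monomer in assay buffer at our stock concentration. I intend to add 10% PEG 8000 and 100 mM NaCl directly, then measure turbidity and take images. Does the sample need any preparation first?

Pretreatment matters when a protein arrives in stable assemblies that lock away its flexible regions, because crowding can then produce clumps and conceal an ability to condense. Your tail sediments as a monomer, so there is nothing to dismantle, and adding urea would only make droplets harder to form. Go ahead and add PEG and salt directly, including a sample without PEG. Read turbidity at 350 nm after five minutes, and use microscopy at fifteen to distinguish spheres from aggregates. Take the outcome as the tail's behavior under those conditions.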